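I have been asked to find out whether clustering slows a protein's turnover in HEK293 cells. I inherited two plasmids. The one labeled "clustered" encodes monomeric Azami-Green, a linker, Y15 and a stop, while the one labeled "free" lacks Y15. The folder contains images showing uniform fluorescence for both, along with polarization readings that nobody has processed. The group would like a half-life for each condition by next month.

I should rebuild the fusion as Y15-linker-Azami-Green and verify assembly before measuring any half-life. Y15 can work poorly as the last part of a chain. With the inherited plasmids, I could compare two largely unassembled proteins and wrongly report that clustering has no effect.

I will also make Azami-Green-linker-Y15-HA, since a trailing HA epitope can restore assembly. That placement advice rests only on superfolder GFP, so I need both new versions beside the old one at matched expression.

The uniform images settle nothing. Puncta appear to require the cargo's own oligomerization, and mine is a monomer. I will subtract untransfected background from the parallel and perpendicular readings and compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. A clear fall relative to untagged protein would suggest clusters too small to see, which I can confirm by pelleting lysates.

Only a verified construct goes into the turnover experiment. Because protein ends can themselves affect degradation, its comparator will have the same layout with a central proline disrupting the tag.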